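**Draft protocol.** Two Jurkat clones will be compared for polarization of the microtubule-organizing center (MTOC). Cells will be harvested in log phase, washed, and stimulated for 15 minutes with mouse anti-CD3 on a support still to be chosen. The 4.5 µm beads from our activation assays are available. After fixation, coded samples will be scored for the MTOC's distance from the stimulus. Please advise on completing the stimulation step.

**Comments.** The support has two jobs: it triggers the cell, and it tells you where the synapse is. Anything the cell can enclose may fail at the second job, because it can then sit deep in the cytoplasm and still be read as a surface contact.

That applies to your beads, which Jurkat cells can engulf efficiently. An internal bead beside the MTOC would count as a success, so the clone with the greater uptake could seem the better polarizer. Non-activating beads wouldn't correct for this, since they may be engulfed less. Write the protocol around a flat support:

1. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C.
2. Incubate cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice.
3. Transfer to the chambers for 15 minutes at 37°C, and fix with warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin, because an anti-mouse secondary would bind the stimulating antibody.
5. Acquire random fields at roughly 0.2 µm z-steps, scoring every cell and at least 70 per clone.
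6. Count a cell as polarized when xz and yz views show its MTOC both centered and at the stimulatory surface.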